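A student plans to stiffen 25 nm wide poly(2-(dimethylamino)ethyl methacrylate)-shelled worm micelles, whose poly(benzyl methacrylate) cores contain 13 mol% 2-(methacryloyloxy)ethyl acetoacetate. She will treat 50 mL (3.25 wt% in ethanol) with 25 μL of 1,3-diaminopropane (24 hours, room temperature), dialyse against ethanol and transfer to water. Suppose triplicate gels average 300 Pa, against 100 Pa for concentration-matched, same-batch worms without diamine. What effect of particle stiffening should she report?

The diamine enters the ethanol-swollen cores and reacts with acetoacetate groups, joining neighbouring chains through enamine links. Her 25 μL is about 0.3 mmol, and roughly 1.3 g of polymer carries perhaps 0.6 mmol of acetoacetate, depending on block lengths. That is about one amine per reactive group, which suits crosslinking.

Gel modulus also depends on worm length, so could the treatment have changed the geometry? The worms would have to break, fuse or join together. Here they are already formed, their core chains rearrange very slowly at room temperature, and nothing heats or sonicates them. The diamine adds under 2% to their mass, and the tertiary-amine shells keep the reactive cores apart. Crosslinking should therefore fix the existing shape, leaving the same-batch control a fair comparison.

She should report that stiffening the worms by core crosslinking raised the gel modulus threefold, from 100 to 300 Pa, at matched concentration. That is an increase of 200 Pa, which she should quote with the spread of her triplicates.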